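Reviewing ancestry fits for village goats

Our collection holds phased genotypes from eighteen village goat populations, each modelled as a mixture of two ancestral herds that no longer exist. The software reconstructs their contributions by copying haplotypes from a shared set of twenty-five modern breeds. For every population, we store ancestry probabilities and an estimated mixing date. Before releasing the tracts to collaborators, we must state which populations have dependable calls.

1. Assign segments to their most probable herd to obtain partial ancestral genomes. Set aside fits with hardly any minor ancestry, because their Fst means nothing.
2. Compute Weir–Cockerham Fst (F) between herds a and b, and from each to every breed p. Use per-site counts, since sample sizes vary along the genome, and divide summed numerators by summed denominators.
3. Rank fits by Rst, the average over breeds of [F(a,p) − F(b,p)]² / (0.5 × [F(a,p) + F(b,p)]). This step matters most. The software needs breeds that are closer to one herd than the other, so Fst between herds may say almost nothing about accuracy.
4. Read the ranking alongside the ancestry probabilities, because Rst predicts only loosely and has no pass mark. Where calls are uncertain, low Rst suggests unsuitable breeds, while high Rst suggests ancient or very lopsided mixing.
5. Date the lowest-ranked fits by another method, and simulate mixtures with the true sources withheld from the donors. Poor panels can make both date intervals and reported accuracy overconfident.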